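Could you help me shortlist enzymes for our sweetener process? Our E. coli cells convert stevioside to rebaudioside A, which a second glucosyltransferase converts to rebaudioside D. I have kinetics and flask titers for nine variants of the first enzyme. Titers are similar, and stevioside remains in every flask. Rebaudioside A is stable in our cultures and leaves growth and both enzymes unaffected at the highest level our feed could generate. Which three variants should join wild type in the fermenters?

Substrate usually remains because conversion is too slow. It can also remain when a fast enzyme floods cells with a reactive intermediate, which would justify testing a deliberately slow variant. Your intermediate is stable and harmless at process levels, so go ahead and choose for speed.

Among variants with normal growth and comparable titers, calculate v = kcat × S/(Km + S) over plausible stevioside concentrations, S. Run the fastest three beside wild type, track all three glycosides and biomass, and replicate the best producer.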